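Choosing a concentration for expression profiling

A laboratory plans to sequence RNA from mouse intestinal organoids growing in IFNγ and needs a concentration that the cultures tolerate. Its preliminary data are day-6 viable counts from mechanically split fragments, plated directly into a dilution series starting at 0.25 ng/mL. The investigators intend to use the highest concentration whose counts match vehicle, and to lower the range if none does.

These counts cannot identify the concentration that established organoids tolerate. Immediately after disruption, even 0.25 ng/mL IFNγ reduces establishment, although the same amount supplied 90 minutes later does not. Since the loss requires injury and cytokine together, dividing by vehicle leaves it in the data. The laboratory could reject a useful concentration and spend its sequencing budget on one too weak to be informative.

The titration should be repeated on recovered cultures. Fragments from one suspension are held in cytokine-free medium for a uniform period of at least 90 minutes, conveniently 24 hours. They are counted, given the dilution series, and refed after two days. Treatment ends at four days, because five can deplete stem cells and so alter the population being profiled. The concentration is then chosen from day-6 number and area, and the sequencing cultures receive the same recovery and no longer an exposure.

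Higher concentrations may remain toxic after recovery, and these intervals have limited independent support. Splitting equally on day 7 and comparing counts with vehicle three days later checks that the chosen treatment preserves regrowth.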